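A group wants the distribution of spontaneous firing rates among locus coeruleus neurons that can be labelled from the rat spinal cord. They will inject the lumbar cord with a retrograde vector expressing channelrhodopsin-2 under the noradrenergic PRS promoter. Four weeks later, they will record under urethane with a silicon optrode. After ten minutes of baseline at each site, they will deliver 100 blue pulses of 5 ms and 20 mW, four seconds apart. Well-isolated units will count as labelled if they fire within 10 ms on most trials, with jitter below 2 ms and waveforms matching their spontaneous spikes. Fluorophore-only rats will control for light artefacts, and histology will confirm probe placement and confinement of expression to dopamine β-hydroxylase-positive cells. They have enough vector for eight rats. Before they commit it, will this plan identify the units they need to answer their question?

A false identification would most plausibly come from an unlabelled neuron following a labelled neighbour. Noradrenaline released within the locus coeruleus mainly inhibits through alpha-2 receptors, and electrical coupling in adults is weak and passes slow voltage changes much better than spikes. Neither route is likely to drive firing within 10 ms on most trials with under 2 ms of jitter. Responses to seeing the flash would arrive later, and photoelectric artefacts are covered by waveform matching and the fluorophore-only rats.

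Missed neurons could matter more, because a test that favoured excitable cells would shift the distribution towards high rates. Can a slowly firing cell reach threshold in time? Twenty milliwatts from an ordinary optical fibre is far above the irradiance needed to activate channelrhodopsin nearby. Bright light can only open the channels a cell has, however, and nothing guarantees strong expression after retrograde uptake. Take illustrative values of 200 MΩ, a 35 ms time constant and 10 mV to threshold. Passive charging then takes about 6 ms with 300 pA, but about 60 ms with 60 pA. The second cell is labelled yet would fail the test, and sitting further from threshold would make matters worse, so quiet neurons could be lost preferentially.

That calculation cannot say how common such cells are. Measurements suggest that a third or more of responsive units can need long pulses, although the evidence is limited and varies between laboratories. Since neighbours are unlikely to excite one another, strict timing buys little protection in return.

The group should not rely on the plan as written. They should add ten to twenty 1 s pulses at 20 mW, 15 to 20 seconds apart, accepting units with a consistent rate increase and matching waveforms, and give the fluorophore-only rats the same pulses to check for heating. The first two injected rats will indicate whether slow responders occur in their hands. Latency and jitter should be reported without being grounds for rejection.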